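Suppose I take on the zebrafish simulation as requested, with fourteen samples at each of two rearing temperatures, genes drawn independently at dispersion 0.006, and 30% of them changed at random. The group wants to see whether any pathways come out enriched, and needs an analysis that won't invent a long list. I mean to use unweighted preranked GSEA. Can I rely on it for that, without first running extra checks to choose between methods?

Yes, I can. These are the conditions in which preranking is known to avoid the false calls. With simulated two-group counts, dispersion of at most 0.01, and 10–40% of genes changed at random, sample-permuting GSEA on signal-to-noise scores produces many significant sets, while preranked GSEA on the same counts does not. Having fourteen samples a side would be no reason to go back to permuting them.

I don't need a preliminary screen with random gene sets. That is for choosing a method at intermediate dispersions, such as those of most cell-line cultures. Here I set the dispersion myself, and it is inside the range where the choice is clear.

First, I'll generate the counts, drop genes with almost no reads, and normalise for library size. Second, I'll give every remaining gene a signed warm-versus-cool score and sort the whole list, with no significance cutoff. Third, I'll load that list and the pathway collection into GSEAPreranked and select the "classic" enrichment statistic. I have to choose it explicitly, because the default weights genes by their scores. Fourth, I'll run 1,000 gene permutations and read off the sets at FDR < 0.05. An occasional chance hit is possible, as with any test.

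The usual worry about permuting genes is that correlation within a set is likely to create other false positives. With real fish I would confirm important sets using camera for that reason. My generator draws genes independently, so that worry doesn't apply to this job.

Nor am I being asked how well the method finds pathways that truly are enriched. That remains to be shown at such low dispersion, and I would have to plant some to measure it.

For the question the group has asked, I'll run unweighted preranked GSEA as planned, with no extra checks.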